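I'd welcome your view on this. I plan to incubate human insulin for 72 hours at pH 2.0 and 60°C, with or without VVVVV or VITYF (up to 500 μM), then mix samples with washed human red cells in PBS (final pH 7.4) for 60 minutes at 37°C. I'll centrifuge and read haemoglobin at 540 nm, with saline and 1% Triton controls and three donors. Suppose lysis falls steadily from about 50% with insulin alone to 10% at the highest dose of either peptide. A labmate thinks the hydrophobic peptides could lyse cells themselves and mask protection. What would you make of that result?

I'll follow the material from the incubation to the absorbance reading. Three days at pH 2 and 60°C should turn insulin into amyloid aggregates, which can damage membranes. The peptides may stay dissolved, bind insulin or aggregate themselves, and all those forms travel into the red cell mixture. The acid travels too, but the final pH is 7.4, so it shouldn't drive lysis.

Could the carried-over peptide lyse cells? Uncharged side chains on a five-residue backbone make for a poor pore former or detergent, so I'd expect little effect. More decisively, peptide lysis would add haemoglobin to the supernatant, increasingly with dose, whereas the signal falls steadily. If the peptides caused some of the remaining 10%, protection against insulin would be greater than it appears. Peptide-only wells would apportion that remainder, but this effect cannot create the decline.

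Next I follow the released haemoglobin into the centrifuge. Could it stick to peptide aggregates and be left in the pellet, faking protection? Assuming roughly 1% cells, complete lysis releases about 3 mg/mL, so a fall from 50% to 10% means hiding over 1 mg/mL. Even before dilution, 500 μM peptide is only about 0.3 mg/mL. It would have to remove several times its own mass of a very soluble protein, which seems unlikely. At the reading itself, any unpelleted aggregates would scatter light and raise the signal, and neither peptide absorbs at 540 nm or offers an obvious way to bleach haem.

I would therefore read this as real, dose-dependent protection: both peptides make the incubated insulin preparation much less haemolytic, by about 80% at the top dose, and your labmate's effect could only make that an underestimate. Reduced formation of damaging aggregates is the likeliest explanation. To claim that specifically, I'd want thioflavin T or microscopy, plus peptide added after aggregation, since coating existing aggregates could also protect the cells.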